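Anyone studying drug precipitation might reasonably take a Raman band at the melted drug's position to mean that the material has not crystallised. However, a crystal form missing from the reference set can share that position. The amorphous content is then overstated until someone tests directly for crystalline order.

Users checking knockouts by RT-PCR make a comparable assumption about a band of the right length. It can come from a retrocopy, an RNA-derived duplicate elsewhere in the genome, and sequencing is one way to reveal its origin. Both readings are accurate, but neither is unique to the thing being sought. Please keep this in mind when booking work like the following.

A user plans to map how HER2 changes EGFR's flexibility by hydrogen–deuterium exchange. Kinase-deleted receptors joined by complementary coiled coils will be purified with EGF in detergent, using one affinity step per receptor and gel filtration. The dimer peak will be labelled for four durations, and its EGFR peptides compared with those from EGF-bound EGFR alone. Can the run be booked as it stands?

We would pause over treating one peak as one complex, since related assemblies can coelute. The EGFR homodimer corresponds to the overlooked crystal or retrocopy. After digestion, its peptides are identical to those from EGFR in heterodimers. Differences from the reference would shrink, and protection at the homodimer interface could be mistaken for contact with HER2.

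With these constructs, coiled coils, both affinity steps and gel filtration can still leave the two dimers about equally abundant. Two thirds of the EGFR would then come from homodimers. Their persistence has no established explanation, and the proportion is poorly documented, so we ask for your own value before labelling. Measure the pool's EGFR:HER2 molar ratio, R, by quantitative mass spectrometry. Assuming only these dimers, the heterodimer fraction is 2/(R + 1). Cross-check by cryo-EM, counting particles before discarding classes.

If homodimers are substantial, add a sample with a flexible linker in place of EGFR's dimerization arm, precursor residues 266–281. This disrupts self-pairing while retaining HER2 binding. It cannot report on the arm itself, and its purification is unvalidated, so measure its ratio too and use it to help assign changes elsewhere in EGFR.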